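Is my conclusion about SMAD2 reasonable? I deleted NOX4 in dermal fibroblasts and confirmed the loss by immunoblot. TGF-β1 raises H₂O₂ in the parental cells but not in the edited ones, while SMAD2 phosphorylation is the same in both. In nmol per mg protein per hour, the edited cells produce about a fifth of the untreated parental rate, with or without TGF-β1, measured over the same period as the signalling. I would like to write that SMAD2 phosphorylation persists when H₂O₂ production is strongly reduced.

**Best answer:** Yes, write that. A preserved response misleads when a knockout loses its induced H₂O₂ rise but has a raised baseline, which NOX1 can sustain at unchanged expression while p22phox climbs. That would call for measuring partner subunits and transiently silencing NOX1. Your absolute rates, however, are far below the parental baseline in both conditions, so output really has fallen and those experiments are unnecessary. Findings on such compensation vary between labs, so check absolute rates in any new line. For this one, show all four rates beside the blot.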